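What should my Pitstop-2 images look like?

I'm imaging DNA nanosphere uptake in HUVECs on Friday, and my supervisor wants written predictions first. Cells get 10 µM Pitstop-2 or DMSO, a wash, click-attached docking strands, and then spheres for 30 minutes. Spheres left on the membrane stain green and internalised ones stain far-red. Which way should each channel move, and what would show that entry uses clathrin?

Write down "both below DMSO", and leave the size of the green decrease open.

You might picture spheres queuing outside a closed door, but that requires attachment to survive the drug unchanged. Pretreated cells can bind fewer spheres, even with clicked-on strands. Spheres also keep arriving from the medium, so green and far-red don't add up to a constant. The cause of the binding loss is unknown and the evidence is slim. Binding spheres before inhibition could still give a build-up.

Far-red may mostly disappear, but some of that loss could just be reduced supply. After background subtraction, express each channel per cell as a fraction of its own DMSO control. Entry is probably impaired if the far-red fraction is much smaller than the green one. Similar fractions leave the question open.

Better still, add DMSO wells with several lower sphere concentrations, because uptake doesn't scale proportionally with binding. Do Pitstop cells contain less far-red than equally green controls?

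Before claiming clathrin, check cell health and binding at 4 °C, and try cholesterol-anchored and unanchored spheres.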